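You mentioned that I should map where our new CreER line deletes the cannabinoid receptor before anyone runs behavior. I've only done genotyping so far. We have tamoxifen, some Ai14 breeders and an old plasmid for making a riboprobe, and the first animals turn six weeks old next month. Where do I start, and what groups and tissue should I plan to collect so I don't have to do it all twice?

Start by sequencing the plasmid and testing the probe on wild-type brain, because in situ hybridization will be your main evidence of deletion. Assuming this is CB1, the probe should lie within the floxed region, and scattered hippocampal interneurons should stain intensely. If it fails, order RNAscope. Set up the Ai14 cross now too, since those offspring are over two months from dosing. They show where Cre acts but can overstate deletion.

Plan four to six flox/flox mice per group, including both sexes: Cre-positive with tamoxifen, Cre-negative with tamoxifen, and Cre-positive with oil to measure leak. For Ai14, three with tamoxifen and three with oil will do.

With protocol approval, a usual starting regimen is 75 mg/kg intraperitoneally for five days, from 20 mg/ml in corn oil. House oil controls separately, because tamoxifen transfers between cagemates. Collect three to four weeks later, matching the age and delay planned for behavior.

Perfuse with RNase-free 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut the whole brain into six series at 20 microns, stored at minus 80. That covers in situ, cell markers and antibody staining. Include projection targets, since CB1 protein sits mostly on axon terminals. Save one series for counting cells by fluorescent in situ wherever Ai14 is positive but the riboprobe signal looks nearly normal. Chromogenic staining saturates and may hide mosaic deletion, especially in packed layers.

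Before fixation, take an ear sample for regenotyping. Also bank spinal cord, dorsal root ganglia, gut, liver and fat in case Cre acts outside the brain.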